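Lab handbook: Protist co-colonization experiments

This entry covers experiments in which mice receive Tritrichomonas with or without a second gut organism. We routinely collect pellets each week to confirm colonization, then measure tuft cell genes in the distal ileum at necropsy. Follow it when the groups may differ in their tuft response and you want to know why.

1. **Save cecal contents from every mouse, including controls, alongside pellets and ileum.** Cecal Tritrichomonas can drop while pellet counts stay level, and tuft gene expression follows the cecum.
2. **Bead-beat about 150 mg before and after five minutes at 95°C, then extract DNA.** This helps break resistant forms.
3. **Quantify ribosomal DNA by qPCR against amplicon standards descending from 10⁷ copies.** Record copies, because DNA per organism varies with life stage.
4. **Plot expression against cecal and pellet values separately, then fit cecal burden, group and sex.** One shared line favors a difference in burden. Separation at similar burdens points to something more.
5. **Accept no substitute for the cecal count.** Ileal qPCR is unreliable, and cecal succinate may stay elevated when the response fades.
6. **Consider metabolic or immune explanations only afterward.** Equal pellet counts alone cannot support them.

Write "associated with" in your conclusions, since the supporting evidence is correlational and confined to C57BL/6J mice. Your plots will show whether it holds in our colony.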